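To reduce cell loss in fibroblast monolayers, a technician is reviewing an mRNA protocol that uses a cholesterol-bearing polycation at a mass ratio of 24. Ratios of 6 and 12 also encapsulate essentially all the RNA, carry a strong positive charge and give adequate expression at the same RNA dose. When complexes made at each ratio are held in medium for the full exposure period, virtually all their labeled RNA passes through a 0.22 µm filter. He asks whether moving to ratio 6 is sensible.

Write the polymer added as P = rM, for mass ratio r and RNA mass M. Cellular exposure is roughly fP, where f is the fraction reaching the cells. Lowering r can backfire when fully bound, positively charged complexes form micron-sized clumps, whose settling can raise f enough to increase both expression and toxicity.

Such clumps would have been retained by the filter. These complexes pass through, so there is no reason to expect that jump in f, and exposure should fall with r. He should move to ratio 6 and check survival as usual.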